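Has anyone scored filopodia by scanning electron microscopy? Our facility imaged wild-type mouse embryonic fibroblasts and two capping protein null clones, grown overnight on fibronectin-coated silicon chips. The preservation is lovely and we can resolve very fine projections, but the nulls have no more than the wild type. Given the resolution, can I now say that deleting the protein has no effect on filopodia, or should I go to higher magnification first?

Higher magnification won't settle it, because the cells responded to your chips long before they reached the microscope. Fibronectin can drive null fibroblasts to make extra stress fibers and focal adhesions with no gain in filopodia, although the same cells make many on less adhesive supports. You need to vary what they grow on.

1. Switch to glass coverslips that fit your stubs, so the underlying material is constant. Leave one set bare, treat one with poly-L-lysine, and coat one with 20 µg/mL fibronectin for an hour. For poly-L-lysine, 0.01% for 30 minutes followed by water washes is a reasonable first try.
2. Put wild type and both clones on every surface, well separated. Wild-type cells change with substrate too, so your existing controls won't serve.
3. Use a light microscope to choose the timing, looking at perhaps 3, 6 and 18 hours. Pick the earliest point when all lines are attached and wild-type spreading has plateaued. Use one serum concentration, as adsorbed and secreted matrix can make glass stickier.
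4. Add your facility's fixative warm, and make every exchange gently before drying and sputter coating. Check cell density before and after processing, since poorly attached nulls are easily lost.
5. Score number per cell and edge-to-tip length. Subtract wild type from each null within a surface, then see whether that gap widens on bare glass or poly-L-lysine. This is the deciding comparison.
6. Stain sister coverslips with phalloidin and a vinculin antibody to look for heavy fibers and oversized adhesions. Record live cells as well, because an electron micrograph cannot reliably separate filopodia from retraction fibers.

I can't tell you how big a gap to expect, since the evidence on weak surfaces is qualitative. The suggested mechanism, increased membrane tension, is also unconfirmed. For now, your images support only the statement that you saw no increase on fibronectin.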